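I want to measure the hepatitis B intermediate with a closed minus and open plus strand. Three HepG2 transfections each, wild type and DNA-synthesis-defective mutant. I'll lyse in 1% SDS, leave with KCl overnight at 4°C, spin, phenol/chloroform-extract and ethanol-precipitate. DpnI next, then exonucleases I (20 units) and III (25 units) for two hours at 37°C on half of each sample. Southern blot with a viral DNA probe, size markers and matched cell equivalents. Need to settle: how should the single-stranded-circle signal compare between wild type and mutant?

The extraction enriches protein-free viral DNA, and DpnI fragments the input plasmid so that the exonucleases can clear it. Exonucleases I and III remove strands with accessible 3′ ends. Relaxed circles with both strands open are degraded, intact cccDNA stays double-stranded, and the intermediate leaves its closed minus strand as a single-stranded circle.

Could cccDNA nicked during handling supply that band? A nick in one strand would leave the other as a circle. However, cold precipitation and ordinary extraction should leave most of a 3.2 kb supercoil intact, and cccDNA is a minor part of the protein-free viral DNA in transfected HepG2 cells, so the contribution should be small. It also cannot create a signal in the mutant, which makes neither relaxed circles nor the cccDNA derived from them.

All three wild-type samples should therefore show an exonuclease-resistant single-stranded-circle band, running ahead of cccDNA. At matched cell equivalents, the mutant should show no band above background.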